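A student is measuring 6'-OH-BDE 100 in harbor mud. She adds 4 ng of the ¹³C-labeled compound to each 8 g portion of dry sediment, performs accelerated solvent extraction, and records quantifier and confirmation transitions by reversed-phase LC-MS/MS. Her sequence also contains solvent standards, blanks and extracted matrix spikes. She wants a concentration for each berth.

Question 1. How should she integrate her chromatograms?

She should add the parent peak to its slightly earlier product peak in each channel, then divide the native total by the labeled total. Both forms transform into an unidentified OH-pentaBDE, more so after this extraction. Using only the peak that matches the standard sacrifices signal and can miss contaminated berths.

Question 2. How does she decide which peaks belong?

She learns their spacing by comparing an extracted spike with a standard. Because mud shifts retention, she finds the labeled pair anew in each run. Native peaks count only when they coelute with that pair and show the confirmation transition. A product without its parent counts but is flagged.

Question 3. Suppose her summed ratio is 0.60, and standards integrated identically give slope 1 and intercept 0. What should she report?

The concentration is [(0.60 − 0)/1] × 4 ng/8 g = 0.30 ng/g. She should give summed-area label and native spike recoveries beside it. Similar parent and product response is unproven, and corrected sediment values may be little more than half the truth.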